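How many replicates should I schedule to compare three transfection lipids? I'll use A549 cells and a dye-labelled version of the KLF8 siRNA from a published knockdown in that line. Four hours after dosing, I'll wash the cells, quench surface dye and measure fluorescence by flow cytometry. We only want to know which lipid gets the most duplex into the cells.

A line and target inherited from a paper would normally make me ask whether the transcript is present, since replication can't rescue an experiment with nothing to deplete. Indeed, untreated A549 cells contain almost no KLF8 mRNA, and your duplex may well find nothing to cut. That would undermine a measurement of silencing or of gene function.

Your signal, though, comes from dye carried into the cell, and uptake doesn't require a matching transcript. The ranking will be the same whether KLF8 is plentiful or absent.

Keep the cells and the duplex. Start with three independent transfection days, each with duplicate wells for every lipid and a lipid-free control. Average the wells' median fluorescence within each day, and compare lipids with day as a blocking factor.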